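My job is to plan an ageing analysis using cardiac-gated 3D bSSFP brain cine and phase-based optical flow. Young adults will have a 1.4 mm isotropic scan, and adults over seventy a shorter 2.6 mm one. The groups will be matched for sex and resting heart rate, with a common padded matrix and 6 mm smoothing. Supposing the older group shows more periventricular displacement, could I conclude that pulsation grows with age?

Heart rate would be most people's first objection, but the matching deals with that.

What bothers me is that the groups are sampled at different scales, by a method that works backwards from brightness to movement. Such a method needn't report less when the picture blurs. It divides change over time by a spatial gradient, and fluctuations in a voxel containing two materials may be credited to motion.

My older participants get the larger voxels, just where tissue meets cerebrospinal fluid. Their estimates are liable to run high, so I could announce an ageing effect that belongs to the protocol.

I couldn't draw that conclusion, then. Above about 1.8 mm, this method can overestimate brain displacement even with matrix and physical smoothing matched. Partial volume is only the suspected cause, and the qualitative evidence gives me no factor to divide by. I'll ask for 1.4 mm in both groups or, if that takes too long, 1.8 mm in both. Should anyone insist on mixing protocols, I'll first scan the same volunteers with each and compare the differences with scan-rescan variability.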